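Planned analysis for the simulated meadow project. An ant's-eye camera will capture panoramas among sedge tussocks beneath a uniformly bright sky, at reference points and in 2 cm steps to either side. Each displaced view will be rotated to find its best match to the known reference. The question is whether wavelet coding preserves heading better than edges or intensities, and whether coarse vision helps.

The primary comparator will be greyscale with sky pixels zeroed in reference and displaced views. Unmodified greyscale will be secondary, since its intense skyline contrast probably ties matching to close, rapidly shifting tussocks. The other encodings blank uniform sky anyway, so beating unmodified images cannot establish that their features help. We will inspect the renderer's mask and verify that zeroing lessens sky-to-terrain contrast.

Pixels, Canny edges and first-level vertical Haar magnitudes will be evaluated at 0.5, 1, 2 and 4°/px, with horizontal details added at coarse settings. The endpoint is the displacement at which 10% of points exceed 22.5° of error. Sensitivity analyses will cover other cutoffs, an obstruction, and 5° and 10° of pitch and roll.

An encoding will count as better only if it surpasses the primary comparator, which may equal edges and overtake wavelets at 1°/px. We anticipate a wavelet advantage at 0.5°/px, where distant texture survives, and expect coarsening to remove it. Because these predictions have limited simulation support, we will check which plants dominate by summing coefficient magnitudes per column.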